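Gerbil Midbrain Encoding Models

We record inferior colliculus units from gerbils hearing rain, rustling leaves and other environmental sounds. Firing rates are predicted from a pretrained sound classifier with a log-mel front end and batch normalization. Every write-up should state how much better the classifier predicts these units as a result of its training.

An estimate made by simply permuting the classifier's weights may be too high, because permutation can remove stimulus detail that an untrained classifier would keep.

1. Construct the model with default initialization under several seeds, retaining the front end. These weights usually preserve most input information.
2. Confirm that no saved batch normalization statistics were loaded, because they also come from training.
3. Predict firing directly from the front end's output, with unchanged regression and lags. Early untrained layers carry much the same information and should perform similarly. If they are far worse, stop and check for dead or saturated units.
4. Select an acoustic baseline on validation clips, including cochleagram and log-mel candidates, so readers can see what is achievable without a network.
5. Record trained minus default-initialized performance beside that baseline. Accept a small difference, as this is expected with spectrogram input.
6. List any gap between default-initialized and permuted models separately, since it measures the choice of control. Its size is not established for midbrain data and must be measured on our own sounds.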